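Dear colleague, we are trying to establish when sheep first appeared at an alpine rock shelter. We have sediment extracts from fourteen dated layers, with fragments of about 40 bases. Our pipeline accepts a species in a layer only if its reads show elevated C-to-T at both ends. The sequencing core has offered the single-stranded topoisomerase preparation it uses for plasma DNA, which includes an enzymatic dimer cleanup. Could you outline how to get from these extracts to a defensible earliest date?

Your date depends on that cleanup, so first ask whether it uses uracil-DNA glycosylase and APE 1. These destroy uracil-bearing dimers but also attack ancient deaminated cytosines. Even after strand copying, they can erase the 3′ C-to-T rise while yield, mapping and 5′ damage seem healthy. Your pipeline could then reject real sheep.

1. Supply a short, HPLC-purified, 5′-phosphorylated first adaptor with an abasic dSpacer replacing the uracil near its 5′ end, and have both enzymes left out.
2. Have the core ligate, copy with Taq, attach the second adaptor and purify. They should fill in at 72°C for five minutes in the PCR mix before denaturing, then amplify with a uracil-tolerant polymerase.
3. Include blanks and an input dilution series, because this design admits more dimers than digestion when DNA is very scarce.
4. Confirm C-to-T at each end by shallow sequencing, then run your pipeline to find the oldest accepted layer.

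Evidence for this artefact is narrow. If any already digested library shows only 5′ damage, remake it without the enzymes before scoring that layer negative.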